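**Scheduling inhibitor experiments**

Block the N-type calcium channels in a cortical neuron's dendrite, and the calcium signal can grow. Those channels normally switch on potassium channels that cut the voltage spike short. Without them, the spike lasts longer and other routes admit more calcium. A real source is thus hidden, as can happen whenever a blocker also alters something that offsets its intended effect.

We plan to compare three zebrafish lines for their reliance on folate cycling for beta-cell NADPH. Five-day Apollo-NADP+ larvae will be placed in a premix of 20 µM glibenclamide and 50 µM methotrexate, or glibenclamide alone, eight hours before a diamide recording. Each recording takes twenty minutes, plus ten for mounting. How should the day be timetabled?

The timetable must allow for an offsetting action here too. Blocking folate cycling should leave NADP+ oxidised, but long methotrexate exposure may also stop NAD kinase from making the extra NADP+ associated with stress. As with the longer spike, the second change would conceal the first. The premix erases the folate effect in ordinary larvae, so a line that relies on the pathway could be scored as independent. In dendrites, one blocks the second process beforehand. Here one spares it by dosing late.

1. Book slots thirty minutes apart, interleaving lines and treatments, over enough days for 10 to 15 fish per group.
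2. Start glibenclamide alone eight hours before each slot. Don't shorten this period.
3. Add 50 µM methotrexate or vehicle one hour before the slot.
4. Compare lines by how far methotrexate lowers the recovery plateau. Record half-time separately, but don't rank by it, since it normally shows no detectable methotrexate effect.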